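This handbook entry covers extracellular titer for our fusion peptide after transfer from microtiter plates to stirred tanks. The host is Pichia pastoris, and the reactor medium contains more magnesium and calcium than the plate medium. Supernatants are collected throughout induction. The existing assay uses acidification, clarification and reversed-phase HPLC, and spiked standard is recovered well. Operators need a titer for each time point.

Acid treatment followed by HPLC can miss most peptide from strongly Lpp-depleted E. coli in reactors, probably because outer membrane vesicles enclose it. Those cultures need an SDS gel of whole supernatant as their primary assay. Pichia is a yeast with neither Lpp nor a bacterial outer membrane, so that cause is absent and the usual procedure applies.

1. Pellet the cells promptly and chill the supernatant, because proteases can degrade the product.
2. Acidify by the established recipe and record the dilution, since added acid lowers the concentration.
3. Clarify the sample, because precipitate can block the column.
4. Run a blank and a purified standard series to detect carryover and establish the linear range.
5. Inject samples in replicate, including a spiked one, to check precision and matrix effects.
6. Convert the intact product's peak area to concentration and multiply by the dilution factor to obtain supernatant titer.
7. Multiply by the liquid volume fraction when reporting per liter of broth, because dense yeast occupies substantial volume.

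Report these HPLC values as usual.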